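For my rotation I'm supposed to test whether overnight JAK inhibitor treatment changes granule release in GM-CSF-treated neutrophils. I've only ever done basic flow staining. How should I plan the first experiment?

Start with a small flow pilot that measures survival alongside degranulation. GM-CSF keeps neutrophils alive through JAK2, so an inhibitor could appear to block release simply because the cells are dying.

Have someone teach you the isolation, then culture cells at 1 million per mL in RPMI with 10% FBS. Set up four groups: vehicle, inhibitor, GM-CSF plus vehicle, and GM-CSF plus inhibitor. Unless your lab prefers another drug, add 1 µM ruxolitinib 30 minutes before 10 ng/mL GM-CSF, keeping DMSO equal and at most 0.1%.

After about 18 hours, count the cells and split each group into unstimulated and stimulated tubes of 200,000 cells. Each group needs its own baseline because treatment may shift resting marker levels. Stimulate at 37°C with 5 µg/mL cytochalasin B for five minutes, then 1 µM fMLF for 15 minutes. Chill, spin and freeze the supernatants. Stain the cells for CD63 (azurophilic granules) and CD66b (mainly specific granules), plus annexin V and a viability dye. Annexin needs calcium-containing buffer, and you'll want single-stain controls. Compare the stimulated increase in median fluorescence among live, annexin-negative cells. Before drawing conclusions about release, run a myeloperoxidase ELISA on the supernatants, since CD63 also travels on other vesicles and may understate inhibition. Read it alongside viability, because dead cells leak myeloperoxidase.

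Run the same groups on fresh cells with just one hour of treatment, too. This checks your staining and shows effects on priming before survival diverges. If overnight losses are heavy, shorten treatment to four to six hours. Once it works, repeat with a dose range in at least three donors.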